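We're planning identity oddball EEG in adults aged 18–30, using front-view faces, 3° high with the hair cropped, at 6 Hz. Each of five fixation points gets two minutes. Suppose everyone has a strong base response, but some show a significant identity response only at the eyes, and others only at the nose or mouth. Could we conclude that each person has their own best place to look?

You'd be inferring differences from which measurements clear a cutoff. Whenever a signal sits close to that cutoff, chance gives each person a distinctive-looking set of hits and misses.

Your face height puts the identity signal in that zone, perhaps because little fine structure can be read in so short an exposure. The base response stays detectable regardless. You could therefore find "eye people" and "mouth people" even if neither existed.

At 3°, expect mixed significance in about three quarters of adults, and a clean sweep in only one in seven. Real preferences may persist, but this wouldn't establish them. Use faces of at least 6.7°, where detection tops out, and first confirm that most people pass everywhere. Then flag a position only if its baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations, and confirm it in a repeat recording.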